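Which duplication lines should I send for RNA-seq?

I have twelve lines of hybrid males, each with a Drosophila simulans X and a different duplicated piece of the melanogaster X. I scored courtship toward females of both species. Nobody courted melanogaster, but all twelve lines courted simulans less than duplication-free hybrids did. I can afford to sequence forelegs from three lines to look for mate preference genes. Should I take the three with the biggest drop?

Your melanogaster column is all zeros, so it cannot rank anything. A segment can shift preference without overcoming rejection of pure melanogaster females. The biggest drops may just identify your most sluggish males, since duplication carriers generally court much less than duplication-free controls.

Before sequencing, split each line's males between simulans females and F1 hybrid females, which carry the melanogaster pheromone but are rejected less firmly. Within each line, subtract the fraction courting simulans from the fraction courting F1. Pursue lines with positive differences (Fisher's exact test, Holm correction), using the other duplication lines as your reference.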